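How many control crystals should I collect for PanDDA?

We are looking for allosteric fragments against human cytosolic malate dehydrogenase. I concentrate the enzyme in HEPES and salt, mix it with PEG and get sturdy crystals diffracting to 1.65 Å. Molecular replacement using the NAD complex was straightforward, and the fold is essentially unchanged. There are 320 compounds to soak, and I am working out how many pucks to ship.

Your recipe contains no NAD, and that could matter more than the number of controls. Without cofactor, the surrounding loops may adopt different positions in different crystals while the core still diffracts well. PanDDA treats local departures from the average as events, so you risk a long list made up mostly of moving protein. Extra controls will not order those loops.

Look at their density and B-factors beside the NAD complex. Unless they are clearly just as well ordered, co-crystallize with NAD, since an allosteric search does not need that pocket. Try 5 mM in the protein stock, and check that L/(L + Kd) is above 0.95, where L is free NAD after mixing the drop. Keep malate and inhibitors out. If a mock soak weakens the cofactor density, include NAD in the soaking solution too.

Then collect about 40 solvent-only controls and several fragment soaks ahead of the main shipment. This recommendation has not been broadly tested, so look for events repeating on the same loops. If they appear, complete the ground-state model, and reconsider the protein state if they persist.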